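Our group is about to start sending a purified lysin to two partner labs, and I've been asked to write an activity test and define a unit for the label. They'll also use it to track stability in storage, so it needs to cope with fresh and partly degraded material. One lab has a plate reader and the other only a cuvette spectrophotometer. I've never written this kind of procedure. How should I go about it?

I'd use a turbidity reduction assay, with the unit based on the maximal rate of clearing. Endpoints can hide degradation because weakened enzyme eventually catches up.

Grow one large batch of a susceptible strain to mid-log phase, wash it and freeze single-use aliquots at -80 °C, checking that thawed cells still lyse well. Fix the buffer, pH, salt and temperature, for example 25 °C if both instruments can hold it. Mix nine parts cells with one part enzyme, starting at an OD600 of about 0.8 in a 1 cm cuvette, and read every 15 to 30 seconds. Use 200 µL in plates and 1 mL in cuvettes.

Some lysins lag before clearing, especially when dilute or impaired, so a short run can make active material look dead. To check yours, first follow dilute and heat-stressed samples for at least three hours, mixing periodically. Set the run length from the slowest curve. Without a lag, 15 minutes may do.

Run twofold dilutions in triplicate, diluting in buffer with 0.1% BSA to limit adsorption. Take the steepest linear slope wherever it falls, subtract the buffer control, and use only dilutions where rate is proportional to dose. Degraded samples need less dilution. Record any lag separately, comparing at equal protein concentration.

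One workable unit is the amount giving a 1% fall in starting OD per minute in a 1 mL reaction, with plate results scaled for volume. Label with U/mL and U/mg.

Instruments measure turbidity differently, so ship the cells and frozen reference enzyme with an assigned activity. Have both labs run the reference every time and report against it. Before launch, compare results on one fresh and one heat-stressed sample.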